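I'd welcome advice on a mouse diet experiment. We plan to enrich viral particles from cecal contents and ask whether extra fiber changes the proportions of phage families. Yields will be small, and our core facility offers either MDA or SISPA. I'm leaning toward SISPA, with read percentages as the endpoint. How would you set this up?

Start with a pilot, since SISPA, like MDA, can leave enriched human stool at around nine reads in ten from Microviridae. Labs disagree on this, the donors are few, and mouse cecum remains an open question.

Split several extracts between the methods. Using short qPCR targets at several positions per genome, compare a resident Microviridae phage with a dsDNA phage before and after each reaction. Similar sequencing profiles alone validate nothing. If only MDA inflates the ratio, sequence with SISPA. Whether one or both inflate it, measure the fiber effect in unamplified DNA.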